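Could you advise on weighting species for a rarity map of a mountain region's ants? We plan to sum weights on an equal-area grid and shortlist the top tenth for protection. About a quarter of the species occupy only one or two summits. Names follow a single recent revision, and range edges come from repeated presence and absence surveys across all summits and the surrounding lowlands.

Most people would first worry about synonyms posing as endemics, but your single revision takes care of that.

What catches my eye is that a few tiny measurements will drive the score. If something incidental shrinks them, the ranking follows that instead. A mouse's time on a rotating rod, for instance, rewards clinging as well as coordination. In poorly collected ants, a lone record yields an artificially small range, so collecting sites become hotspots unless weights are heavily damped, starting from 1/(A + 60,000 km²) for range area A.

That requires ranges to be small because nobody looked farther. Your surveys did look, and documented absences set the edges. These summit species deserve their large weights, so use plain 1/A, sum it per cell and take your top tenth.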